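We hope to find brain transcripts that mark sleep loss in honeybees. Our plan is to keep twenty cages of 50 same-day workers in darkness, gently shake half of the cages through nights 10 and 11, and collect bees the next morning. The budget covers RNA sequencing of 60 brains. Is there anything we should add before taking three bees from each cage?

Each expression profile will reflect both a bee's recent nights and the state it had already reached. By day 8, workers in dark cages have split into nurse-like and forager-like types. The list of brain genes separating them is roughly ten times as long as the list for gut microbiota treatments. Its size relative to sleep loss isn't established, but a lopsided sample could yield false markers or obscure true ones.

Collect spare bees, randomly, from every cage. Weigh them, grade their hypopharyngeal glands blind, and keep numbered brains and carcasses at −80°C. Steep each gutted thorax and abdomen in hexane for ten minutes, evaporate to about 100 µL, and obtain hydrocarbon profiles by gas chromatography–mass spectrometry. Do likewise for source-hive nurses and returning pollen foragers. Cluster relative peak areas by Euclidean distance with Ward's criterion.

If caged bees sit with both references, your first option is to select brains so that shaken and rested groups have matching state proportions. Since that uses extra bees for an uncertain payoff, try it on a modest subset before committing all 60 libraries.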